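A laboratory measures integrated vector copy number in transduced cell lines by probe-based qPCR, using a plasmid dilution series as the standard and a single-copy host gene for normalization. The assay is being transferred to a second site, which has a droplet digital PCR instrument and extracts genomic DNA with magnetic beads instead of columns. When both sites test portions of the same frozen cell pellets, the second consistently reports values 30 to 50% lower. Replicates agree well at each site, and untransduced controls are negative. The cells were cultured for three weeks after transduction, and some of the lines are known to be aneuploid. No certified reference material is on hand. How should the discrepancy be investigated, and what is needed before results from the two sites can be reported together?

The likeliest cause is the plasmid standard inflating the qPCR values. Supercoiled plasmid can amplify late, and errors in its assigned concentration or losses during dilution also bias the curve. Have the second site quantify the standard by ddPCR, then repeat the qPCR with linearized plasmid diluted in carrier DNA, ideally carrying both targets.

Next, confirm that both sites use the same vector amplicon, reference locus and calculation. Different reference genes can disagree in aneuploid lines, and omitting the factor of two for a diploid reference gives exactly 50% lower values. Check two or three reference loci on different chromosomes. Also inspect the droplet plots for poor separation or saturation, adjusting thresholds or DNA input as needed.

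To separate extraction from measurement, exchange DNA from about six pellets and run both extracts on both platforms. A gap that follows the platform indicates calibration or assay design. One that follows the extract suggests inhibition or bead carryover, which dilution or cleanup should reduce.

Before pooling results, agree on one calculation and share a large batch of DNA from a stable clone, with its value assigned by ddPCR, as an in-house reference. Then test about 20 samples across the range against preset limits, such as agreement within 20%. Report aneuploid lines as copies per reference locus unless its copy number is known, and keep the sites' results separate until they agree.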